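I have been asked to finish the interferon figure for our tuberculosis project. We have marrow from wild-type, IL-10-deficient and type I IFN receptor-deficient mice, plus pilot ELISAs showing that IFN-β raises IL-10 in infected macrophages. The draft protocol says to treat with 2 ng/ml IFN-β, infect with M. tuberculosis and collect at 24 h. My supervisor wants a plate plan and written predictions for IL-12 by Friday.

I am tempted to write that more IL-10 means less IL-12, but the protocol never says when to treat, and that decides the direction.

First, I need a prediction for each schedule. With a lead of 0–2 h, I expect IL-12p40 and TNF-α to fall, with roughly two thirds of p40 lost on simultaneous addition. With 8–12 h, I expect p40 to rise and TNF-α to rise less. IL-10 should increase under both, so our pilot settles nothing.

Second, I will add IFN-β at 9 pm, 1 am, 5 am, 7 am and 9 am, infect everything at 9 am, and harvest together. I will leave it in throughout, since washing only some wells would confound early exposure with continued exposure.

Third, each lead gets matched untreated infected wells. I will divide treated by untreated concentrations, then use independent experiments to estimate the effect and where the ratio crosses one.

Fourth, I will assay IL-10, TNF-α and IL-1β alongside p40. IL-1β suppression should fade at 12 h without reversing. I will claim a p40 reversal only if simultaneous addition suppresses it in that same run.

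Fifth, I will repeat every schedule in IL-10-deficient cells. Their baseline is higher, so I must compare proportional changes. Simultaneous suppression should be much weaker there.

Sixth, the receptor knockout needs its own prediction, because it tests endogenous interferon. Without added IFN-γ, I expect less p40, TNF-α and IL-10, but more IL-1β. Simply inverting the simultaneous result would mislead me.

I will label the axis p40, since substantial p70 needs IFN-γ plus loss of type I IFN or IL-10 signaling. The reversal rests on little evidence, and priming is only a possible explanation. Another dose, stimulus or cell type would need a fresh series, and none of this shows protection in mice.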